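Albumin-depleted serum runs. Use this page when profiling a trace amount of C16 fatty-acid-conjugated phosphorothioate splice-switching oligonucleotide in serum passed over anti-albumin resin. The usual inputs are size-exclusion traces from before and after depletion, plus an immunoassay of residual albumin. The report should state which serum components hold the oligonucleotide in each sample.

Rank every candidate carrier by binding-site concentration divided by Kd before naming any peak.

1. Include backbone binders, especially histidine-rich glycoprotein, alongside albumin and lipoproteins, because a scarce, tight binder can dominate after depletion.
2. Use post-depletion concentrations to calculate w = C/Kd and shares of w/(1 + Σw), then total these by size. Signal may stay at 60–80 kDa without shifting to lipoproteins.
3. Do not attribute a persistent peak to leftover albumin by position, since other proteins elute there.
4. Deplete and restore the leading candidate, because evidence for the replacement carrier's identity is still thin.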